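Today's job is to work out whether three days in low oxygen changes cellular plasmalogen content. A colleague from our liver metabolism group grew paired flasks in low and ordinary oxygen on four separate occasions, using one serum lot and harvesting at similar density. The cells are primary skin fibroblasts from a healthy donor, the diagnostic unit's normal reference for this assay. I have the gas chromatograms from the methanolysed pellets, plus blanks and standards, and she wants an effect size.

A plasmalogen comparison goes wrong when the supposedly normal cells have hardly any to begin with. That happens in the SV40 large T-immortalized IHH hepatocyte line, where missing PEX7 leaves alkyl-DHAP synthase outside the peroxisome even though catalase staining looks fine. HepG2 stocks can also be very low. These flasks, however, hold control skin fibroblasts, the very cells I would choose as a normal reference. The ordinary-oxygen flasks are a sound baseline, and I can do the usual paired analysis.

1. I will identify the C16:0 and C18:0 dimethylacetal peaks and their corresponding methyl esters from the standards. Acid methanolysis turns the vinyl ether chains of plasmalogens into dimethylacetals, while ester-linked chains become methyl esters.
2. I will inspect the blanks, make sure the peaks are resolved and within the linear range, and integrate every trace with the same settings.
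3. For each flask, I will divide each dimethylacetal area by the area of its matching methyl ester, keeping the two chain lengths separate.
4. Within each pair, I will divide the low-oxygen ratio by the ordinary-oxygen ratio and take the natural logarithm. Each culture occasion counts as one replicate, so any repeat injections get averaged first.
5. I will calculate the mean of the four log values and its 95% confidence interval, which is the mean plus or minus 3.18 standard errors. Exponentiating gives the fold change and its limits.
6. I will look at the methyl esters as a share of total fatty acids, since a shifting denominator can move the ratio too.

Then I will send her a plot of the pairs with both fold changes and their intervals, described as the response of this donor's fibroblasts to low oxygen.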